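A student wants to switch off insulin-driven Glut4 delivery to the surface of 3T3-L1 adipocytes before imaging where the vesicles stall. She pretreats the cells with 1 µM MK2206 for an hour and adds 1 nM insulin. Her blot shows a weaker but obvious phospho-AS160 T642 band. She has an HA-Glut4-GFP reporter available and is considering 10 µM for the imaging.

**Does the band mean that Glut4 still reaches the surface?**

Not necessarily. MK2206 can abolish insulin-stimulated translocation while substantial T642 phosphorylation persists, for reasons that remain unsettled. Erasing the band can therefore mean overdosing. Findings differ between laboratories, so she should test this in her own cells.

**How should she pick the concentration?**

She should measure translocation. After starving reporter cells of serum for two hours, she gives vehicle or 0.01–10 µM drug in half-log steps for 60 minutes, followed by 30 minutes with or without 1 nM insulin. She stains HA without permeabilizing and records background-corrected HA/GFP in about 50 cells per condition, in at least three experiments. The remaining fraction is (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). She takes the lowest dose meeting a preset tolerance, such as 10%.

**What shows that Akt inhibition causes the block?**

Cells expressing MK2206-resistant Akt2-W80A near endogenous levels should translocate normally at that dose, and the mutant should change nothing without drug. Its resistance is established only up to 1 µM.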